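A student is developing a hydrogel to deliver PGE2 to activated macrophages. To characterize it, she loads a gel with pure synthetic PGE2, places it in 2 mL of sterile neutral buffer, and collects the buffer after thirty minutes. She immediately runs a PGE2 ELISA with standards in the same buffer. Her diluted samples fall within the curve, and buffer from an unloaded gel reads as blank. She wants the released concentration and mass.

An ELISA reading can be modeled approximately as E = P + X, where P is the PGE2 concentration and X is the contribution from other lipids that bind the antibody.

X may matter in activated macrophage supernatants, because the cells also secrete PGD2, thromboxane and other cyclooxygenase products. This probably explains why ELISA can exceed mass spectrometry in such samples. Findings are inconsistent, so anyone assaying those supernatants should check paired aliquots by both methods.

Here the gel held only synthetic PGE2, and the buffer never met a cell. Nothing was present to synthesize the other products, so X is effectively zero and E = P. The ordinary ELISA calculation applies.

1. Fit the standards with a four-parameter logistic curve and interpolate each sample.
2. Multiply by the dilution factor to obtain P, expressed in ng/mL. Multiply P by 2.84 if nanomolar units are wanted.
3. Since mass is concentration times volume, multiply P by 2 mL to obtain the nanograms released.

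She can report these values as PGE2 without mass spectrometry.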